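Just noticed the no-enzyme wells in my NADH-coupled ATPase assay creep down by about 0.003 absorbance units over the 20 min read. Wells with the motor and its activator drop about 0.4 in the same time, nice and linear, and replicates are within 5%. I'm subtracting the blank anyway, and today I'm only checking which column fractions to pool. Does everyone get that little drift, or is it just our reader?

Yes, nearly everyone gets that drift. NADH breaks down slowly, a trace of ATP hydrolyses on its own, and readers wander a little as the plate and lamp settle. Yours is under 1% of the signal and well inside your replicate scatter, so subtract it as planned and go ahead and pool your active fractions.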